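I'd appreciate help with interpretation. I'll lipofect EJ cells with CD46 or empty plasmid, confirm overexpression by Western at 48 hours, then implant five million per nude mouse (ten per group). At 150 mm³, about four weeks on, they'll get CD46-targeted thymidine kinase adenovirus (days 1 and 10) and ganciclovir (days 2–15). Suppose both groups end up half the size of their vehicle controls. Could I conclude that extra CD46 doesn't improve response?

Tumour shrinkage can reflect extra CD46 only if the receptor is on the cells when the virus arrives. The Western measures it at 48 hours, about four weeks too early.

Lipofected plasmid rarely integrates. Without selection, it is diluted by division, degraded and silenced, so expression usually peaks within three days and largely disappears within one or two weeks. Preventing a misleading result would require a substantial share of tumour cells to keep expressing it, whereas stable integrants are likely to be well under 1%. Existing protein will also have turned over. The second injection comes later still.

Meanwhile, EJ cells carry their own CD46, as nearly all nucleated human cells do. Entry through that receptor, together with bystander killing, could halve both groups. Two sets of tumours with no remaining CD46 difference would therefore give exactly the supposed result, whether or not extra receptor helps.

That conclusion could not be drawn, because the experiment would most likely compare two groups with ordinary CD46 levels. It would show only that the treatment inhibits EJ tumours. The remedy is to implant stably transduced, selected CD46 and empty-vector pools, then confirm the surface CD46 difference by flow cytometry or staining in spare tumours at 150 mm³.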